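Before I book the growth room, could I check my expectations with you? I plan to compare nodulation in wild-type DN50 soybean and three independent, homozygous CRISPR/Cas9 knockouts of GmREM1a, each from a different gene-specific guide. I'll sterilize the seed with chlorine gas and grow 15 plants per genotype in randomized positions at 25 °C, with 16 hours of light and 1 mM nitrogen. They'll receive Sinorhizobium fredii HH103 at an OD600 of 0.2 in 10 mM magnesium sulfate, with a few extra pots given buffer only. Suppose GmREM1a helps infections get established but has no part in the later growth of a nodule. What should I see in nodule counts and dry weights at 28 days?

Your inoculum holds roughly 10⁸ cells per millilitre, while a plant makes only tens of nodules, so bacteria won't be limiting. Soybean also starts more infections than it matures, and autoregulation caps nodule number, which could hide a slight defect. However, that feedback builds over days and favours early infections, so a substantial loss or delay should still show at 28 days. Your 1 mM nitrogen is too low to suppress nodulation much.

Off-target edits or tissue-culture changes could affect one line, but three independent lines made with different guides are very unlikely to share an accidental nodulation defect. Agreement among them would point to GmREM1a.

You should expect fewer nodules in all three knockouts than in DN50, with essentially none in the buffer-only pots. The nodules that form should develop normally, with similar dry weight per nodule, or somewhat more because fewer nodules share the plant's carbon. Total nodule dry weight per plant will probably be lower, though by proportionally less than the count, and shoot weight may differ little this early. If the counts are close, scoring infection threads at about five to seven days would reveal a mild defect more directly.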